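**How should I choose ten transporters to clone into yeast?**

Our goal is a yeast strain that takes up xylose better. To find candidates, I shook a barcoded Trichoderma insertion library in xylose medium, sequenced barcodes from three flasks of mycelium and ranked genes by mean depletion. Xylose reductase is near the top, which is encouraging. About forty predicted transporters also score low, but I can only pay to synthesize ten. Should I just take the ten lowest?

Before ordering, plot the gene scores from each flask against the others. Submerged mycelium can give correlations of only about 0.1, in which case much of your ranking is luck. Xylose reductase does not settle this, since a strong pathway defect can appear when most scores are noise.

The best remedy is to rescreen on agar and harvest new conidia, for which about 0.6 is a reasonable expectation. The suspected reason is that hyphae preserve accidental head starts, whereas spores separate nuclei into units you can mix.

1. Recover the library on rich agar containing amino acids, nucleobases and vitamins. Check that your strain's conidia are uninucleate, since otherwise you need purified homokaryons.
2. Freeze part of the fresh conidia as a reference. Plate the rest in triplicate on minimal agar with 1% xylose or 1% glucose. Without glucose, you could end up buying genes that merely support sporulation.
3. Let new conidia mature, which takes about 84 hours at 28 °C for T. atroviride. Mix each replicate's harvest, extract DNA and count barcodes.
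4. Retain insertions in the central 90% of coding sequences, with at least three reads per barcode and twenty per gene, summed across the samples being compared.
5. Take log2(final relative abundance / reference relative abundance) for each barcode, then the mean for each gene.
6. Shortlist genes with fitness below −1.5 and fitness divided by estimated standard error below −3, relative to both the reference and glucose.

Choose your ten from that shortlist, favoring those backed by several insertions or by your flask data too, and test individual mutants before paying for synthesis. A sparse library may leave most genes unscored, so missing transporters remain possible candidates.

Support for this approach is narrow, and agar itself may not explain the whole gain. Run a few plates first, and check both replicate agreement and xylose reductase depletion.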